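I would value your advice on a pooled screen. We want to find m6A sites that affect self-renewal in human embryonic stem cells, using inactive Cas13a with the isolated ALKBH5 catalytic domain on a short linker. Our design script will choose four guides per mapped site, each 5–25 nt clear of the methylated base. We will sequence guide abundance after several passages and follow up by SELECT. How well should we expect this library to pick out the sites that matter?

Most designers would begin with those offsets to give ALKBH5 the unpaired substrate it prefers, but your screen could then miss important sites. This editor can remove m6A with guides covering the base while nearby guides fail. That holds at a SOX2 site in your cell type. Support across other transcripts is indirect, so I can't predict a hit rate. Guide counts alone won't distinguish an unimportant mark from an unedited one.

Change the script so that spacers span each adenosine. Numbering it 0, include a 28-nt spacer complementary to −14 to +13 and at least one shifted spacer that still covers it, since the optimum is unknown.

Pilot these beside your offset guides at a few sites. After 48 hours of expression, look for increased SELECT product normalised to each transcript. Compare with cells not expressing the editor, a non-targeting guide and the inactive H204A fusion, discounting changes that H204A reproduces.

If the pilot confirms editing, order the covering library, and treat its negatives as unresolved until their methylation is measured.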